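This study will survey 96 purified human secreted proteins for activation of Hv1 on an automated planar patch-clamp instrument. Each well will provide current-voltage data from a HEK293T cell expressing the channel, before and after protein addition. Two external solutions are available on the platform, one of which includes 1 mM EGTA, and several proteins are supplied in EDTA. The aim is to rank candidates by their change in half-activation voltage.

Ranking will use only chelator-free wells, with all proteins first exchanged into that solution. External EGTA or EDTA can shift activation approximately −40 mV unaided, making real activators appear inert. A pilot will quantify this masking using buffer, albumin, 1 mM EGTA and albumin plus EGTA at equal pH. Hits will undergo the same comparison, but none will be rejected for losing activity in EGTA, since saturated gating and metal removal both predict that outcome. Direct action will be assessed using the low-zinc-affinity mutant H140A, S3–S4 loop variants and FRET.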